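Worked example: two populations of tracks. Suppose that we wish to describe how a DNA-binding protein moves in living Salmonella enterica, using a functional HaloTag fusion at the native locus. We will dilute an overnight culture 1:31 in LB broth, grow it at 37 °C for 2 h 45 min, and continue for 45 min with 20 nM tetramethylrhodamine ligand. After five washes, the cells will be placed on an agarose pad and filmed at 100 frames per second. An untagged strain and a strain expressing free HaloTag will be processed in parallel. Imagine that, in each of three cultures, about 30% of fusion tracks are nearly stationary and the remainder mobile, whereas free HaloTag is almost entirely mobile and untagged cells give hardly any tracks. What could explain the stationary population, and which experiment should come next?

Let's follow one fusion molecule. It diffuses through the cytoplasm, meets the nucleoid and sometimes binds. A chromosomal site barely moves in a 10 ms frame, so a bound molecule looks stationary. The nearly empty untagged cells exclude stuck dye as a major source, and mobile free HaloTag argues against the tag itself sticking.

Now we follow the cell. After three and a half hours from a 1:31 dilution, it is probably leaving exponential growth. It then goes through five washes and sits on a pad, where nutrients and oxygen may be limited. Could that immobilise the protein? Severe energy depletion does slow large cytoplasmic particles, but an ordinary protein would have to slow by roughly tenfold or more to appear stationary. With free HaloTag and 70% of fusion tracks still moving, general immobilisation is unlikely. Handling could shift the occupancy of a nutrient-responsive regulator, so we should image promptly on a pad containing nutrients and attach the 30% to these conditions.

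The fusion might instead sit in aggregates or another large structure, which free HaloTag would not reveal. Native expression and retained function make aggregation of so much protein less likely, although recruitment by another protein remains possible.

Our best explanation is therefore binding to the chromosome, with the mobile population diffusing and making contacts too brief to resolve. Next we should track a DNA-binding-defective version from the same locus, checking that it remains intact and similarly abundant, and processing it identically. We expect the stationary fraction to fall towards the free-HaloTag level. If it persists, we should look at partner-mediated tethering or aggregation. The 30% describes tracks and need not equal the fraction of molecules bound, or distinguish specific from nonspecific sites.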